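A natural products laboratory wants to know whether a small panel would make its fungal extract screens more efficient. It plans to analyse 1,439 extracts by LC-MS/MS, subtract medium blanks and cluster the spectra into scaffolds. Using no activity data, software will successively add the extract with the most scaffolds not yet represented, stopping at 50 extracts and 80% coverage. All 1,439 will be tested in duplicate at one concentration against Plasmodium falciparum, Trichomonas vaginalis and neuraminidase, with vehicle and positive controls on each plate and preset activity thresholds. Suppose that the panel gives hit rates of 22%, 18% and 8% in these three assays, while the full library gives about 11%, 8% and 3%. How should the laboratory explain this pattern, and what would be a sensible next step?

Let's turn the percentages into counts. Our panel gives 11, 9 and 4 hits, where a random fifty would average 5.5, 4 and 1.5, with standard deviations of roughly 2.2, 1.9 and 1.2.

Could we just have been lucky? Chance would match those counts roughly 2%, 2% and 6% of the time. Neuraminidase alone is weak, and shared toxic compounds could link the parasite assays, but selection ignored activity and all three agree. Luck is an unlikely explanation.

Now we ask what the algorithm rewards. Removing duplicates does not itself raise hit rate, since it discards active and inactive duplicates alike. However, our first picks are the extracts with the most scaffolds, and each gets more chances to contain something active. As coverage saturates, later picks add less, so the advantage should fade in larger panels.

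We can explain the two- to threefold enrichment as selection of chemically rich, varied extracts. It uses about 29-fold fewer samples but finds only 7–9% of the active extracts. Next, we should use the existing data to compare it with thousands of random fifties and with fifties matched for scaffold count, separating richness from complementarity. Then we confirm hits by dose response and dereplicate them to count distinct actives.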